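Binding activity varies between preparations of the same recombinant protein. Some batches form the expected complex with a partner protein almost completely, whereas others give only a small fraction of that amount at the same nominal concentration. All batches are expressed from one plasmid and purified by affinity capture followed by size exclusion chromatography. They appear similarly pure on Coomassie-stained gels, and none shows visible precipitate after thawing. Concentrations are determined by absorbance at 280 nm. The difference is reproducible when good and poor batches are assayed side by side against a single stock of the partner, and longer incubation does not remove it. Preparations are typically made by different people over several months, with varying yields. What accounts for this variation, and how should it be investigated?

The batches most likely differ in their fraction of active protein, because A280 and Coomassie count misfolded molecules too. Soluble aggregates from different pooling, concentrating or freezing practices are the first suspect, followed by oxidation or cofactor loss, then nucleic acid inflating A280. Pooling can also change the mix of folded oligomers, which may bind differently.

Compare thawed good and poor batches by absorbance spectrum and analytical size exclusion. An A260/A280 well above 0.6 suggests nucleic acid, which calls for nuclease and a high-salt wash. Assay early-eluting material separately before discarding it, since occasionally a higher oligomer is the form that binds best. If inactive, it calls for narrower pooling and gentler concentration. If spectrum and profile look normal, check intact mass for clipping or modification, and try fresh reductant or cofactor.

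Titrate each batch against the partner at concentrations well above the Kd to measure its active fraction, and compare that with the preparation records, especially yield and fractions pooled. Then standardize the protocol, freeze single-use aliquots, and test every batch against a good reference.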